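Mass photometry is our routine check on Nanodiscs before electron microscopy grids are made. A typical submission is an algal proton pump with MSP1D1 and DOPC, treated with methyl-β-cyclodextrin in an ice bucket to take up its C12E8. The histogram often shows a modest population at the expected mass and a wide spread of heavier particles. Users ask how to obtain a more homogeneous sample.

Each count in the histogram comes from one particle landing on glass, so uneven assembly appears as a spread of masses. Cyclodextrin removes detergent quickly, and on ice the lipids probably exchange too slowly to settle into regular discs. Being above DOPC's phase transition does not prevent this.

1. Start a fresh mixture, since longer standing on ice is no dependable cure.
2. Give it 5 minutes at 30 °C first, so that lipids exchange readily when detergent capture begins.
3. Stir in cyclodextrin all at once, equimolar with total C12E8 (mM = 18.6 × percent w/v). Using more may pull out lipid.
4. Stay at 30 °C for 10 minutes, or 15 for millilitre volumes. Keeping this short limits heat exposure.
5. Cool the finished discs, clear them at 100,000 × g for 20 minutes, and purify by cold size exclusion.
6. Measure warm and cold preparations at the same purification stage, and check pump activity. The benefit is known from empty discs, so its size for your pump needs confirming.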